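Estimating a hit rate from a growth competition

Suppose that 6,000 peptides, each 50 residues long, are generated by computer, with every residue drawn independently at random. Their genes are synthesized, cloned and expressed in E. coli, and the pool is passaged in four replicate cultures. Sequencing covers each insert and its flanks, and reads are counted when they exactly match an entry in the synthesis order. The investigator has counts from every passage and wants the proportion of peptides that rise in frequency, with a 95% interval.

A proportion needs independent units. In some random libraries, mutation or uneven construction creates groups of nearly identical sequences. When the peptide table is built from whatever appears in the reads, each relative gets its own row, and the rows must be clustered into families before counting.

Here the rows come from a list of independently generated sequences, and only exact matches are counted. A mutant cannot add a row. Two entries are expected to differ at about 47 of their 50 positions, and near matches essentially never occur by chance. Each peptide is therefore its own draw, and ordinary counting is correct.

1. Apply a read threshold chosen in advance to the starting samples. Call the number of peptides retained n.

2. Convert counts to frequencies within each sample. For each peptide in each culture, estimate fitness as the slope of log frequency against time, adding a small pseudocount to handle zeros.

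3. Average the slopes across cultures and calculate the standard error. Test each mean against zero, controlling the false discovery rate. Call the number with significantly positive slopes k.

4. Calculate the hit rate as p = k/n.

5. Calculate the Wilson interval, [p + z²/(2n) ± z√(p(1 − p)/n + z²/(4n²))]/(1 + z²/n), with z = 1.96.

6. Report the number of peptides ordered, the threshold, n, k, the rate and its interval.

The result describes peptides abundant enough to measure. Harmful ones may have dwindled during growth before the first sample, so the retained set may be milder than the set ordered. Comparing n with 6,000 shows how much of the library went unmeasured. Remember also that a rising lineage has only outgrown the population average. A harmless peptide can do that when many of its competitors carry a burden, so a rise alone does not establish a benefit to the cell.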